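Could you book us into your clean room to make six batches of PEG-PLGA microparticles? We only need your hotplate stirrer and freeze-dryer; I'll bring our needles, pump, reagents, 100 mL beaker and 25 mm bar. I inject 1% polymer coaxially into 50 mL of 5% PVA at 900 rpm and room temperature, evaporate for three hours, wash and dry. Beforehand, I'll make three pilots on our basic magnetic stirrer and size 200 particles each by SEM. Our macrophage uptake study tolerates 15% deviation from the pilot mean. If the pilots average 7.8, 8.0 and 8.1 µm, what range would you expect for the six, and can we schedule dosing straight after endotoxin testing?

The polymer leaves the same needles, driven by the same pump, and enters the same PVA solution in the same beaker. With your bar as well, the geometry that forms the droplets travels with you. Solvent then escapes over three hours, which should proceed similarly with our heater off and a comparable room temperature.

What else decides how much polymer ends up in each droplet? The actual speed of the bar does, and the motor is changing. A basic stirrer's 900 rpm may be only a nominal setting. If diameter varies roughly inversely with speed, a mismatch of around 15% could use up your whole allowance. The two stirrers may well agree, but three pilots on yours cannot show that, and any offset would affect all six batches together.

After hardening, small particles can leave with the washes, although an unchanged protocol should lose a similar fraction. A different freeze-dryer is unlikely to resize solid spheres appreciably. Endotoxin testing then says nothing about diameter, so a shift introduced during stirring would reach the macrophages unnoticed.

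How much do the pilot numbers promise? Their mean is 7.97 µm and their standard deviation about 0.15 µm. Assuming roughly normal variation, the 95% prediction interval for one further batch on the same equipment is about 7.2 to 8.7 µm. An interval covering all six would be wider, approaching your tolerance of 6.8 to 9.2 µm. That is encouraging, but it leaves little assured room for an equipment offset, and I could not quote it for a different stirrer.

Since the pilots have yet to be made, that uncertainty can be removed without an extra experiment. Let's make the booking, but run the three pilots on our hotplate stirrer, heating off, in the position you will use for production. If they give the figures you suggest, expect batches near 8 µm, mostly between 7.2 and 8.7, and schedule dosing straight after a passed endotoxin test.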